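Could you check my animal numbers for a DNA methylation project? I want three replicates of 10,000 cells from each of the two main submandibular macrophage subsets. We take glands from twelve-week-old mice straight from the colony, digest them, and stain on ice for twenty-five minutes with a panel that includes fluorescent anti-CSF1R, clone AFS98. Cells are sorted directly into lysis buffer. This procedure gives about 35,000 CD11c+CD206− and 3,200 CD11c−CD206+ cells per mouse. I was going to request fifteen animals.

Fifteen is right, and you can plan directly from the yields you have.

AFS98 complicates yield estimates when it is given to living mice over several days. Established macrophage subsets can then be lost unequally, so either one may limit the sort. Labs have mixed results on whether the CD206+ population is spared, and you would need to check that with a pilot if you ever added an injected group. Your antibody is only a stain applied to cold cells shortly before lysis. There is no period of blockade in the animal, and your yields already include any losses from staining.

I would proceed as follows.

First, set a collection target with room for a disappointing sort. Multiplying 10,000 cells by a safety factor of 1.5 gives 15,000 per subset.

Second, divide that target by what one mouse supplies. The CD11c+ calculation is 15,000 ÷ 35,000, so one animal covers it. The CD206+ calculation is 15,000 ÷ 3,200, or about 4.7, so it calls for five.

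Third, use the higher requirement for the pool, since both subsets come from the same glands. Five mice should deliver around 16,000 CD206+ cells and far more CD11c+ cells than you need.

Fourth, make three independent pools of five, which brings you to your fifteen animals. Treat each pool as one biological replicate, and pair its two subsets in the analysis.

Fifth, stay with twelve-week-old donors and your present digestion and gates. The balance between these populations changes with age, and recovery depends on the preparation, so consistency keeps your estimates valid.

Finally, record the sorted count for every tube and use matched inputs for the libraries. You can submit the animal request as it stands.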